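To find where small clots lodge in the brain, physiologists inject fluorescent fibrin particles into a rat's artery and search tissue sections. At one hour, they can find blocked vessels. After a day, they may find nothing, the clots having left by some unknown route. What you see depends on how long the body has had to erase it.

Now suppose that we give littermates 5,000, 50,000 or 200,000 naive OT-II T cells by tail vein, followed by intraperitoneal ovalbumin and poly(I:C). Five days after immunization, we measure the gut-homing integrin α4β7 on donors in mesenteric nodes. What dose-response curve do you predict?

Again we have a trigger, an unwatched interval in which differences can vanish, and one inspection. Our nodes correspond to those empty sections: the curve will be roughly flat, and you might conclude that numbers never mattered.

Yet on day 3, both larger transfers give a higher α4β7+ fraction. You couldn't deduce that from the clots, and competition for priming predicts the opposite. We don't know the mechanism, and CXCR5+ frequency and relative egress show no detectable change.

So draw the curve twice, from nodes on days 3 and 5. Then adopt the smallest transfer that supplies enough events, and if you need a large one for early work, run a 5,000-cell node control beside it.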